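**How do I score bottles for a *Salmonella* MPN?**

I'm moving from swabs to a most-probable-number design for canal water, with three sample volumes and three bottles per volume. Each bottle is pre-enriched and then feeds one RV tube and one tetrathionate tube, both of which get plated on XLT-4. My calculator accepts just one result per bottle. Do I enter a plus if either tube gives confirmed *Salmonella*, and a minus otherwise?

Your plus is right, but your minus is premature. A bottle can contain culturable *Salmonella* that neither broth recovers, which pulls your MPN down, possibly more in some seasons.

When subculturing, streak every pre-enrichment bottle onto its own XLT-4 plate too. Incubate at 37°C, check after 24 and 48 hours, and confirm suspects. Enter a plus for a confirmed isolate from any plate, and a minus only if all three are negative. The benefit isn't established for MPN bottles, so calculate your estimates both ways each month to see it.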